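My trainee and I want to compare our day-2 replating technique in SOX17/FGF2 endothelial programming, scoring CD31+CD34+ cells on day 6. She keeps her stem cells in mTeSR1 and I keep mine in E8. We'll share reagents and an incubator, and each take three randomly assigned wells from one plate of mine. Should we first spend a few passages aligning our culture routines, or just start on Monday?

Best answer: Two people with different culture habits does sound like a comparison in which the cells' past could masquerade as skill. Earlier handling can linger, as when a short stay in saline buffer inexplicably makes some Pseudomonas strains, though still viable, form far fewer colonies on certain selective plates.

But that can separate two groups only if their pasts differ. If you each used your own stock it could, because several passages in E8 can raise purity from around 60% to around 90%, and your trainee might look clumsy.

All six wells come from your plate, so her maintenance medium never touches them. Start on Monday, replate on day 2 with the same 25–50 ng/mL FGF2, and stain all the wells together.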